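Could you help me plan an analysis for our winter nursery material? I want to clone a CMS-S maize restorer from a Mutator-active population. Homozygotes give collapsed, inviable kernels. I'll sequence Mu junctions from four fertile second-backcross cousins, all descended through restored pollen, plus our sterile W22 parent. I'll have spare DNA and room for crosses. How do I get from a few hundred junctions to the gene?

Early backcrosses of Mutator material are where fertile plants lacking the family's insertion occasionally appear. They might carry new restorers at other loci, though direct evidence is thin and the rate is unknown. A library miss or mislabeled sample could also produce an absence. Either way, demanding the junction in all four cousins can eliminate the real gene.

Subtract the W22 junctions and keep everything found in at least three cousins. Test a complete match first if there is one, and move to the near misses if it fails.

Retest each negative cousin by PCR with controls. If it really lacks the insertion, cross it to a CMS-S carrier. Normal kernels point to a different restorer, so that cousin doesn't count against the candidate. Roughly half collapsed kernels indicates the same locus, suggesting a linked gene or another lesion in your candidate.

Use recombinants to separate candidates on the same chromosome. Then commit to the gene whose independent alleles restore fertility and fail to complement the kernel defect.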